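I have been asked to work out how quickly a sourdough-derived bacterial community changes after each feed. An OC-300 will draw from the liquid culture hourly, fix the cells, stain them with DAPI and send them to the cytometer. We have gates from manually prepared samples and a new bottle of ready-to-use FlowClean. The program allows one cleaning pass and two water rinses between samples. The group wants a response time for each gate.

A response time only means something if the fingerprint changes because the culture did. Here, cells incubate in parts that have just held protease and detergent. Neat or 10% FlowClean can distort DAPI patterns despite two rinses, probably through leftover droplets, and I could mistake that for a feeding response. Neat cleaner also removes cells little better than water.

So I will make 1% cleaner, 5 mL plus 495 mL ultrapure water, run it through the entire sample path after every measurement, and rinse twice with ultrapure water.

Support for this dilution is narrow, so I need a check with our bacteria. I will alternate culture and water through the full staining program for about ten pairs, calculating carryover as 100 × blank concentration / preceding sample concentration. DAPI versus forward-scatter patterns should match water-washed and manual preparations within replicate variation.

I should still expect about 1–4% carryover, well above 0.1%. If a gate falls to a few percent of its previous concentration, I cannot count that remainder as evidence of a slow decline.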